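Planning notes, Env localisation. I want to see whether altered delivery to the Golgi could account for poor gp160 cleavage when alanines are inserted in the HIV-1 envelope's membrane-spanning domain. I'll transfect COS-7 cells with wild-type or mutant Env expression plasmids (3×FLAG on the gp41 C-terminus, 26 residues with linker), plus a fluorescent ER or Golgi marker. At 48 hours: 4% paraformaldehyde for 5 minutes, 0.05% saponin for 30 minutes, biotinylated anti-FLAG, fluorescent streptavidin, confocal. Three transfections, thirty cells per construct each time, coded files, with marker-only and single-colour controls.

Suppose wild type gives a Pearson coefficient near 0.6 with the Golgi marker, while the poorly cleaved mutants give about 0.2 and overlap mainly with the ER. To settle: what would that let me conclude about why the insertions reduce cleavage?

Since gp160 is cleaved by furin-family proteases mainly in the trans-Golgi network, a mutant held in the ER should be poorly cleaved. If that reading proved wrong despite clean controls, where would I look?

I would first consider the tag, which my staining controls cannot assess. To mislead me, it would have to retain the mutants selectively, because wild type carries the same 26 residues and reaches the Golgi. It sits at the end of a cytoplasmic tail of roughly 150 residues, far from the insertions in sequence and across the membrane from the cleavage site. Such an interaction seems unlikely, and a blot showing the same cleavage defect in the tagged constructs would be enough reassurance.

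I would next consider streptavidin binding endogenous mitochondrial biotin, which could lower the Golgi correlation in weakly expressing cells. To pull 0.6 down to 0.2, it would have to dominate the signal. I would then see mitochondria rather than an ER pattern, as I would in marker-only cells given streptavidin, so I can set this aside.

I would conclude that the insertions shift Env from the Golgi towards the ER, and that reduced delivery to the protease is the likeliest explanation for poor cleavage. These steady-state images would not tell me whether the cause is altered folding, trimerisation or recognition of the membrane-spanning domain, or distinguish slow export from retrieval. They would also leave open whether the mutants could be cleaved normally if they reached furin.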